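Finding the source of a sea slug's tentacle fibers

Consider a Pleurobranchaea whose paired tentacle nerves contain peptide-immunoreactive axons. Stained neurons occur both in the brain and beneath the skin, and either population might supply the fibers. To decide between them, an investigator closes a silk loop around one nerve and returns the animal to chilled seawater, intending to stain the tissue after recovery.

The customary approach seeks peptide accumulation the next day, but fast transport does not guarantee visible buildup. Depletion can be more informative, and it develops slowly, probably through degeneration. Allow about three days in the Aplysia esophageal nerve at 15°C.

That figure has limited support, and another species requires its own calibration. Fix animals at 72 hours and at later intervals, then compare both segments with the opposite nerve. A segment that loses staining has been separated from most of its stained axons' cell bodies. An unchanged nerve identifies neither source.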